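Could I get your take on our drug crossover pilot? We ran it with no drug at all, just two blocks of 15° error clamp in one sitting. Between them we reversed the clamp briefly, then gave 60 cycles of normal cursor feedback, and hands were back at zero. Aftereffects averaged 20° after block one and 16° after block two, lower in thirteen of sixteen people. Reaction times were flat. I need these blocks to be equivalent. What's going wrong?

Most likely it's your washout. Feedback during washout can itself suppress later implicit adaptation, and the suppression grows with the amount of normal cursor practice, so your reversal plus 60 cycles could account for the whole drop. Hands returning to zero doesn't mean the system has reset. Fatigue or inattention is less likely with flat reaction times. Do check that each aftereffect is measured against its own preceding baseline, target by target.

Your pilot can't separate washout from prior exposure. To do that, give a fresh group matched normal feedback before their first clamp. If they also reach about 16°, that practice is enough to explain it.

I wouldn't count on any washout making the blocks equivalent. More normal feedback could make things worse, and no-feedback washout can leave residual adaptation. For the drug study, my first choice would be parallel groups with one exposure each and identical baseline practice, which costs more participants but avoids the carryover.

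If you need the crossover, use separate visits at least a week apart, or longer if drug clearance requires it. Skip the reversal and feedback washout, keep baseline practice short and equal, and use the opposite clamp direction at well-separated targets on visit two. Counterbalance drug order, direction and target set, and include period in the analysis. That handles an additive order effect, but not a drug that changes what carries over, so prespecify a first-period comparison as your fallback.

Pilot that version without drug, setting an equivalence margin well below the drug effect you expect. If the second block matches the first within that margin, go ahead. If the drop persists, switch to parallel groups.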